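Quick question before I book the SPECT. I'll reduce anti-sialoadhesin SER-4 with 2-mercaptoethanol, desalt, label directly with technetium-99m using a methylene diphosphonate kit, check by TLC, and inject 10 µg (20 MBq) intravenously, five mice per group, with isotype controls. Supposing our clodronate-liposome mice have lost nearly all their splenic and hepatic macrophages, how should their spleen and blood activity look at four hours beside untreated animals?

Reduction exposes antibody thiols, which take up reduced technetium from the weak diphosphonate complex and hold it quite firmly. After injection, SER-4 carries that label to sialoadhesin on macrophages that the blood reaches easily, especially in the splenic marginal zone.

Could enough technetium come off in serum to confuse things? Some can transfer to cysteine or glutathione, but most would have to leave before the antibody found its target to erase your contrast. Splenic binding is fast, and these preparations generally keep most of their label over four hours. Your TLC covers the starting purity, and both groups get the same tracer. Any small released fraction would mostly appear in kidneys and bladder, or thyroid and stomach if reoxidized, so it wouldn't mimic splenic targeting.

So I'd expect the clodronate mice to have much lower spleen activity and higher blood activity than untreated mice, because they've lost a major sink for the antibody. Their spleen-to-blood ratio should fall towards the isotype value, and liver uptake should drop too. Go ahead and book it.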